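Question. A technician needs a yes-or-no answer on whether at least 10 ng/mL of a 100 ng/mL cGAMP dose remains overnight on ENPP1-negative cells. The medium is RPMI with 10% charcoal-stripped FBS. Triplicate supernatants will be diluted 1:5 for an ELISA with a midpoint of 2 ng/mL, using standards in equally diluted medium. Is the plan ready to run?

Model answer. Interference from the medium is covered by the matched standards.

The modest dilution seems to anticipate heavy breakdown by a processed ingredient, and processed materials need not retain their original activities. Stripped FBS can, for unknown reasons, lack ordinary serum's ability to hydrolyze cGAMP. Most of the dose may thus survive, putting nearly 20 ng/mL into the assay, possibly beyond its useful range.

That does harm only if the actual concentration is needed. Here the cutoff, diluted fivefold, falls exactly at the curve's midpoint, and a sample too concentrated to quantify is plainly above it. The plan is ready. Run it at 1:5, and answer yes for any diluted sample at or above 2 ng/mL.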